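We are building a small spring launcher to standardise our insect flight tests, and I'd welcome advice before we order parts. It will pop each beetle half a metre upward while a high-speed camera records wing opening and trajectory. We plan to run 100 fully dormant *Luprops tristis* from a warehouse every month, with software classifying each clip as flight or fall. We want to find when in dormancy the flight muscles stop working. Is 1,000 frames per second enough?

The stimulus matters much more than the frame rate. Your launcher is a mechanical toss, and fully dormant *L. tristis* do not fly when tossed by hand, although the same population will fly en masse off a wet tile. Expect the launcher to share that weakness. The software could classify every fall correctly and still leave you dating a muscle failure that never occurred. Adding a lamp or bait won't rescue it, since these beetles ignore light and food.

I would point the camera at a tile instead.

1. Centre an earthen tile in a plastic tray so that it touches no wall. Fill the tray until the tile is half covered and its exposed surface is ringed by water.
2. Frame the tile and the air above it. Ordinary video will do for counting departures.
3. Run a pilot and time each takeoff. There is no accepted waiting time, so make your recording window much longer than the longest delay.
4. Take your 100 beetles at random and test them in five batches of 20, placing them on the exposed surface and leaving them undisturbed.
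5. Have the software report takeoffs and the number tested. Name the other category "no flight seen", as some capable beetles may stay put.
6. Keep the monthly schedule, and carry it on past arousal.

The leading explanation is that wetness gives the beetles a reason to leave. It is also possible that they just need longer to rouse than a moment in the air allows. You can use the tile without resolving this.

The behaviour is known from a single site, so let the pilot confirm it in your warehouse population. If nothing takes off, try active beetles on the rig, and dissect dormant ones before making any claim about degeneration. Hold off on the launcher and start with the tiles and trays.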